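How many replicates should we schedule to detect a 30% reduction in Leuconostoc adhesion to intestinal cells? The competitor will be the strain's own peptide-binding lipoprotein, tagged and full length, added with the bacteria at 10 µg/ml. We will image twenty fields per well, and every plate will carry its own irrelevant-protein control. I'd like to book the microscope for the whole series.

Day-to-day drift would be most people's concern, but your within-plate controls allow for it. Your calculation also presumes a reduction, whereas a complete binding protein may latch on to both parties and draw them together. Replication cannot remove that bias.

Should yours rebind Leuconostoc, it could recruit more bacteria than it displaces, leaving you confidently rejecting an adhesin. This remains to be checked in your strain, but the rise can exceed tenfold in Lactobacillus, which would dwarf a 30% fall.

Book a cytometer first, and measure binding to bacteria and host cells separately, with antibody-only controls. If both are positive, allow time to make an N-terminally truncated protein and verify that it binds only the host. Pilot it at 0.1–10 µg/ml beside the full-length and irrelevant proteins. Calculate replicates from the between-day variation in the fragment-to-control ratio, and retain all three arms in the series.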